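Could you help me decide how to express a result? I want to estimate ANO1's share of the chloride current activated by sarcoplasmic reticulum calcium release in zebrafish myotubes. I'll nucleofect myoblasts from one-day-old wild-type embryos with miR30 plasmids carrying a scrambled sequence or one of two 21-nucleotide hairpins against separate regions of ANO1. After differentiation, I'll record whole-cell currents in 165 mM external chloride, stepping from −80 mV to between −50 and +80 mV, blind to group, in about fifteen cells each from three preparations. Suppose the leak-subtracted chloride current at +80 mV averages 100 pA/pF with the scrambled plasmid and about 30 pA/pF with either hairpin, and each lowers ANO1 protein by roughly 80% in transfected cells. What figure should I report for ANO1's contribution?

Hairpins silence through sequence pairing, so their off-target effects depend largely on their individual seed sequences. An off-target hit on calcium release could shrink this current, but two unrelated hairpins would have to do so independently and to the same degree, which is unlikely. The scrambled plasmid covers the shared effects of nucleofection and miR30 expression.

Report that ANO1 knockdown reduced the current by about 70% at +80 mV, giving each hairpin's value and the variation across preparations. Because roughly 20% of the protein remains, ANO1 carries at least about 70% of the current. Assuming current scales with protein gives roughly 90%, but that is only an extrapolation.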